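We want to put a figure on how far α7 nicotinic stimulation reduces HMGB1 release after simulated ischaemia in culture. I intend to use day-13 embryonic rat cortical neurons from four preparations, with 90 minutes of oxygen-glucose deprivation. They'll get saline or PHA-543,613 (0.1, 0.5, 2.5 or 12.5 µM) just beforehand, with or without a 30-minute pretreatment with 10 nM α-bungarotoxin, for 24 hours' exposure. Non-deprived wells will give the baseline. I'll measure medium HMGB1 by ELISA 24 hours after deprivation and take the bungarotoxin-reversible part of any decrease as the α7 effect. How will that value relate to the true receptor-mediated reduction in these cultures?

The bungarotoxin-reversible decrease should be a good estimate of the true α7-mediated reduction at each agonist concentration, within the uncertainty of four preparations.

HMGB1 leaks from any dying cell, so drug toxicity could in principle distort the figure. To inflate it, bungarotoxin would have to injure neurons and so appear to reverse protection. At 10 nM it is a selective receptor blocker with no expected membrane-damaging action, and your saline-plus-toxin wells would reveal any effect of its own. PHA-543,613 is also unlikely to be toxic over this range. Any off-target leakage at 12.5 µM would work against the apparent protection and occur both with and without toxin, largely cancelling in the subtraction. Neither is a reason to discount the result.

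The blockade should also be adequate. The toxin has roughly nanomolar affinity, gets a 30-minute head start and dissociates very slowly, so the agonist should displace little of it.

For each preparation, subtract HMGB1 with agonist alone from HMGB1 with agonist plus toxin, then subtract any difference that toxin makes in the saline wells. Divide by the deprivation-induced rise, meaning deprived saline minus non-deprived baseline, to obtain the fractional reduction. Report the mean and confidence interval with n = 4. The curve may flatten or turn back at the top concentrations because α7 receptors desensitise, but that is part of the real receptor response, as is any HMGB1 retained because more neurons survive.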